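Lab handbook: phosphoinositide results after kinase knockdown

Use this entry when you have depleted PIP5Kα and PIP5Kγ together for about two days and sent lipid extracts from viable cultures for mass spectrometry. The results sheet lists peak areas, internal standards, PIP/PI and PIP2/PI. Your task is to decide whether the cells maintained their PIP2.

1. Compare PI/internal standard across identically seeded cultures, checking cell counts, because this knockdown can lower PI in viable cells. How commonly is unknown.
2. Before invoking compensation, require a confidence interval excluding any PI shift that would change your conclusion. Falling PI hides PIP2 loss and mimics PIP accumulation.
3. If PI shifts, normalize standard-corrected lipids to counts or protein. These can be noisy, so call unresolved changes undetermined.
4. Then titrate a PIP5K inhibitor for about 30 minutes, leaving PI less time to move, and recheck PI.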